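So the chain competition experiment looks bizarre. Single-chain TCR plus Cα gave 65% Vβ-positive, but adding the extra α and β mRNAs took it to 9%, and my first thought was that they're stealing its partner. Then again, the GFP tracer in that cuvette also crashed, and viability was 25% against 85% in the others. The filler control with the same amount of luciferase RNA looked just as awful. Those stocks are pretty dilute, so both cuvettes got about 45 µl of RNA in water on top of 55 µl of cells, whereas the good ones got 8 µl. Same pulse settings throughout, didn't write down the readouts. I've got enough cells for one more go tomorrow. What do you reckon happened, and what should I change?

Almost certainly the water did it. You pulsed the cells at about 55% of normal osmolarity, which makes them swell and die. The luciferase control crashed too, so this says nothing about competition yet. Too much total RNA is the runner-up.

Concentrate the stocks today by ethanol precipitation or cleanup column to 1 to 2 µg/µl, and recheck the yield. Give every cuvette the same 8 µl per 100 µl, equalising RNA mass with filler. If you can't concentrate them, scale all the RNAs down together to fit.

Run single-chain plus Cα alone, with filler, and with competitors, recording the pulse readouts. If cells allow, add a half-dose pair in case RNA load matters. Competition is believable if Vβ falls against filler while GFP and viability hold.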